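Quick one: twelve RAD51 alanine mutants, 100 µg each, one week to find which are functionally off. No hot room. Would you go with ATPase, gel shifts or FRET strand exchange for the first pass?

FRET strand exchange. It requires ATP binding, filament assembly and pairing, so it catches the most defects in one pass. ATPase can mislead because hydrolysis and exchange can be uncoupled, and gel shifts miss mutants that bind but can't pair.

In 20 µL wells, preincubate 1 µM RAD51 with 50 nM unlabeled 60-mer for ten minutes at 37 °C, in pH 7.5 buffer with 1 mM ATP, 5 mM calcium chloride, 1 mM DTT and 0.1 mg/mL BSA. Start with 50 nM homologous duplex carrying fluorophore and quencher on opposite strands at one end, and read for an hour. Triplicates at 0.5, 1 and 2 µM use under 10 µg per mutant. Include wild type, no-protein and heterologous DNA controls, match the storage buffer across wells, and compare initial rates.

Order the oligos today and get wild type working first. Calcium can rescue mildly unstable filaments, so retest apparently normal mutants at a lower concentration where wild type still works. Spend the last two days on gel shifts and ATPase for the hits, spinning the stocks and rechecking concentrations before believing any dead mutant.

If labeled oligos can't arrive by midweek, start with malachite green ATPase with and without ssDNA. That is also the better first screen if your mutations cluster around the ATP site. For ATPase, start near three nucleotides per monomer, since excess long ssDNA can slow wild-type human RAD51 and hide a modest defect.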